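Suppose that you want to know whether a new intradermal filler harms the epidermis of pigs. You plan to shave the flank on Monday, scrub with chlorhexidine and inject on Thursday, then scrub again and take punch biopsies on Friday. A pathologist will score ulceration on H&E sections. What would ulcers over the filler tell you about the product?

By themselves, very little. In healthy horses, shaving plus scrubbing produces microscopic ulcers with nothing injected, and saline sites ulcerate even when shaved days before biopsy. Whether pigs respond likewise is unsettled, so check by first reading prepared, uninjected skin blind against untouched skin in two or three animals. Then give every pig a saline site prepared exactly like its filler site. If both ulcerate, matching scores cannot show safety, because preparation damage could conceal an effect. Blame the filler only for ulceration beyond that at its matched control.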